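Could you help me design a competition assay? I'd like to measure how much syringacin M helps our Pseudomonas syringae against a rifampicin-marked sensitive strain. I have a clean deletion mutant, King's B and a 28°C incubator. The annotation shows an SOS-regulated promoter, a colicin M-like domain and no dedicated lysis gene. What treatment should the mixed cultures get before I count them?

Your annotation explains how the protein gets switched on, but not how it would travel. When transport is the limiting step, a perfectly good protein looks dead. Cell biologists meet this with DAAM1, which barely moves to a membrane anchor, probably because actin filaments retain it, until those filaments are briefly dissolved.

Yours is probably confined within the producers. The promoter will tempt you towards mitomycin C or UV-B, but neither produces suppression, even though the drug strongly raises transcription. You'd put the benefit at zero.

As it happens, drying lets this bacteriocin out, and the effect emerges as survivors regrow. Mix the sensitive strain 1:1 with producer or mutant at OD600 0.01. Spot 5 µL on filter discs over soft agar with 1 mM CaCl₂, and grow for 16 hours. Dry four hours at 33% humidity, then move the discs, unrinsed, to fresh plates until hour 48. Calculate log10(sensitive count with mutant / sensitive count with producer), expecting a positive value after drying and about zero on undried discs.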